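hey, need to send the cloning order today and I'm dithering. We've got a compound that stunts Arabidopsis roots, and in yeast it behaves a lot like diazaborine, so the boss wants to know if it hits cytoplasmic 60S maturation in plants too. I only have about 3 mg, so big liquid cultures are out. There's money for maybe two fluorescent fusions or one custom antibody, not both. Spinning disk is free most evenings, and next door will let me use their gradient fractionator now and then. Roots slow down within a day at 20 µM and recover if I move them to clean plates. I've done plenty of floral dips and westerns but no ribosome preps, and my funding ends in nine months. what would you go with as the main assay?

Order the two fusions and make live root imaging your main assay. Diazaborine inhibits Drg1, stranding shuttling factors on cytoplasmic pre-60S particles, so you're looking for nucleolar proteins building up in the cytoplasm. That suits your skills and needs very little compound.

1. I'd choose YFP-NOG1-1 first and BUD20-YFP second. Both are normally nucleolar, and their release should depend on that step. Skip the direct substrate, RPL24C (Arabidopsis Rlp24): its YFP fusion is already bright in the cytoplasm and can dim there when release fails, so you could miss a real block. Use native promoters (1.5 to 2 kb), or UBQ10 if you need something ready today. Avoid 35S, because excess free protein can hide the shift.
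2. Sow plants for dipping now. Allow four to five months to reach T2 seedlings and image those without waiting for homozygotes. Keep three lines per fusion with crisp nucleoli, dim cytoplasm and full-length protein on an anti-GFP western.
3. Test both constructs in Nicotiana benthamiana when they arrive, so you catch a bad fusion early.
4. Treat five-day-old seedlings in 0.5 mL wells at 0, 5, 20 and 50 µM, imaging about ten roots each at 1, 3, 6 and 24 hours and after washout. At a molecular weight of 300, your 3 mg makes 500 mL at 20 µM, which is plenty. Freeze the stock in small aliquots.
5. Measure cytoplasmic and nuclear intensities separately, since shrinking nucleoli alone can change the ratio. Include matched solvent and an unrelated growth inhibitor, such as the TOR inhibitor AZD8055. You want a reversible cytoplasmic rise that precedes slower growth.

While the lines grow, get next door to help with a few polysome gradients, starting with about 200 mg of wild-type seedlings each. Half-mers and reduced free 60S would support a 60S defect, and give you a fallback alongside pre-rRNA RT-qPCR if the reporters fail. If a reporter shifts, confirm retention by blotting treated and control cytoplasmic 60S fractions with anti-GFP.

The antibody would only win if tagging proved impossible, as it takes months and may not work for staining. A positive imaging result would support blocked cytoplasmic maturation, though naming the plant Drg1 counterpart as the target would take a resistant allele or biochemistry.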